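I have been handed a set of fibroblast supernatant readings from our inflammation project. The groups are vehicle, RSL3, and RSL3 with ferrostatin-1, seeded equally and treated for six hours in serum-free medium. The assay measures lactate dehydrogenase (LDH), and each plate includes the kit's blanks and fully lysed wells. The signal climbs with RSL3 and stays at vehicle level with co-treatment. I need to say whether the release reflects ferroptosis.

The analyte is LDH, an enzyme already present in the cytosol that escapes when membranes rupture. That determines how I read the rescue.

With a prostaglandin, I would hesitate. Ferrostatin-1 can reduce its release from healthy cells, possibly because synthesis needs lipid peroxides, and I would have to judge co-treatment against inhibitor alone. I would also need cell-free medium to tell release from oxylipins that dying cells had stopped consuming.

Neither mechanism applies to these readings. LDH leakage involves no peroxide-dependent synthesis, and this medium supplies no LDH for cells to use up. Less enzyme outside means fewer ruptured cells, which is exactly the protection I am asking about. The three groups will do.

I will subtract the blanks and calculate percent cytotoxicity as 100 × (sample − vehicle)/(fully lysed − vehicle). Then I will compare RSL3 with co-treatment across independent replicates and give a confidence interval. If the difference holds, I will report that RSL3 causes membrane damage that ferrostatin-1 prevents, as expected for ferroptosis.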